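A saturating dose of fucoidan in serum-free medium can make cultured macrophages take up more bare nanoparticles, for reasons still unknown. I mention it in this letter because fucoidan is meant to block an uptake receptor. When protein-coated particles are tested, the extra uptake can conceal a real blockade.

Ranolazine holds a similar surprise. It suppresses a sodium current that lengthens the heart cell's electrical pulse, so the pulse ought to shorten. In mouse cells it lengthens, probably because the drug touches other currents. With either reagent, someone who trusted the label would misjudge the target. That brings me to your proposal.

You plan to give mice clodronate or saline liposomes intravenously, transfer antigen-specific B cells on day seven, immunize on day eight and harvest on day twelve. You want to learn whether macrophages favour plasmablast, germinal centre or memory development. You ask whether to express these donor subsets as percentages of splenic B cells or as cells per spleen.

You too will infer what a target does from what a reagent does, and anything else that the reagent changes will enter your answer. Your equivalent of the extra uptake or the other currents is the B cell pool itself, which clodronate can leave much smaller even at your harvest. We don't know why. Unlike my two examples, this would inflate the target's importance: with a third of the pool, a fourfold defect could read as twelvefold, and healthy subsets would look defective.

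I would plan on percentages of total B cells in the same spleen. Results differ from lab to lab, however, so count those totals with beads and give any loss its own panel. Keep CD138-positive, CD19-low cells in the gate, or you will discard plasmablasts. Include unimmunized recipients of each treatment, and return to counts if their donor numbers hold steady while host cells fall. If donors follow the pool, make the normalized subsets your main figure.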